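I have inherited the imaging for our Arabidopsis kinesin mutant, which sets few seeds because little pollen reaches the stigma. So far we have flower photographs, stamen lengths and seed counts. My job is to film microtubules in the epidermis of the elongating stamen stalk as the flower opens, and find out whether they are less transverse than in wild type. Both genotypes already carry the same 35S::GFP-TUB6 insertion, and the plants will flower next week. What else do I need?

Images like these arise when tagged tubulin joins the polymer and makes it brighter than the surrounding pool of free subunits. So I should ask whether I can expect that contrast in my cells.

The place I would doubt it is Arabidopsis pollen. Grains give mostly diffuse signal, even with pollen tubulins expressed from native promoters, and EB1 fusions are no remedy. If I were filming grains, I would build LAT52::mCherry-MBD, using the MAP4 microtubule-binding domain.

But I am filming stalk epidermis. Those cells are somatic, and tagged tubulin is a standard marker for them. I will use the plants we have.

I will match flowers by stage, take shallow stacks beneath the outer cell wall at the same position along each stamen, and measure microtubule angles relative to the cell's long axis. Plants will be my replicates. Since experience with markers varies between labs, I will use the first session to check that the arrays are crisp and that labelled stamens reach the same length as unlabelled ones of each genotype.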